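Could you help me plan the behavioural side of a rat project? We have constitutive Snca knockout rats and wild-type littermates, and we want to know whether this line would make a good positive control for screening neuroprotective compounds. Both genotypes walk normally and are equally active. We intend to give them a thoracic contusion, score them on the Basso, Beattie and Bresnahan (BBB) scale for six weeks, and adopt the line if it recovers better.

Those scores alone could make you reject a protected line. Losing α-synuclein alters dopamine release, and injury probably makes stepping more dependent on dopamine. Knockout mice can therefore walk worse despite keeping more axons, with normal baselines and activity.

Keep your BBB curve drug-free, and add a challenge on days 7 and 14:

1. Pilot the D1/D5 agonist SKF-81297, which bypasses release. The mouse dose is 1 mg/kg intraperitoneally, so explore 0.1 to 2 mg/kg.
2. Randomize both genotypes to agonist or vehicle.
3. Score, inject, and rescore 15 minutes later with the same blinded raters, noting plantar stepping.
4. Record 10 minutes of movement time with and without drug.
5. Calculate post-injection minus pre-injection scores and test the genotype-by-treatment interaction.

A temporary gain confined to knockouts, without extra activity, suggests surviving but underdriven circuits. That would make the line a poor behavioural positive control, even if axon and neuron counts show protection. The mouse evidence is thin and may not transfer, so let your pilot establish whether rats respond.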